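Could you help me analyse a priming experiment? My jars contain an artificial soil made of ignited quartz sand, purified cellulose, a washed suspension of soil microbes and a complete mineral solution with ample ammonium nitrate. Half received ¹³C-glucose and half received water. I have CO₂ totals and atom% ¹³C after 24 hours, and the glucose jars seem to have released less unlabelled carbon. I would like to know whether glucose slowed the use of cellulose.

Ordinary CO₂ partitioning will do. It can misrepresent decomposition when microbes respire added sugar while breaking down organic matter for its nitrogen, which calls for parallel ¹⁵N pool dilution. Your cellulose contains no nitrogen, and the solution supplies plenty, so that cause is absent.

Using A for atom% ¹³C, calculate unlabelled CO₂ = total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control). Subtract the water controls' CO₂ and estimate uncertainty across replicates. A clearly negative difference supports reduced cellulose use over that day.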